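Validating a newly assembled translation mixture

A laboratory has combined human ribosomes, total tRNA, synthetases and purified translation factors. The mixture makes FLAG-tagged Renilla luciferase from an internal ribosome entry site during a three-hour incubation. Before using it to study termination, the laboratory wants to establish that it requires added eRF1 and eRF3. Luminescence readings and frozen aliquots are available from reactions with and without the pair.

Judge this requirement by product size. Luminescence can remain nearly intact without release factors, apparently because a mismatched aminoacyl-tRNA eventually decodes the stop codon and the extended enzyme still works.

1. With the tag at the N terminus, count the codons from the normal stop to the next in-frame stop and to the transcript end. Multiply by 0.11 kDa and choose a gel that resolves these additions.
2. Assay activity and run a Western blot from each reaction. Include one lacking eEF2 to show true loss of synthesis.
3. Search the entire lane for larger products. Protein divided among several bands can look like a poor yield, and some may remain normal in size.
4. Digest an aliquot with RNase A. A persistent shift suggests an extended polypeptide, whereas a vanishing one indicates peptidyl-tRNA.

Longer, RNase-resistant products that appear upon omission are the evidence for dependence. This behavior is documented in one system at 6 mM total magnesium, and findings elsewhere are mixed. Compare activity with size in your own mixture, since shorter or more accurate reactions may lose much more signal.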